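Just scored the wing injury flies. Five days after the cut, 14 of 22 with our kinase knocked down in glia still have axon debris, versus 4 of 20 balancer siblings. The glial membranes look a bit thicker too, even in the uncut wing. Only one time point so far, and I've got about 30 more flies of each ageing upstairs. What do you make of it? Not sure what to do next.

This looks like a real clearance defect: 64% versus 20% gives a Fisher's exact p below 0.01. What's open is whether the kinase is responsible, and whether clearance is delayed or blocked.

I'd consider three explanations, in this order:

- The glia may be abnormal before injury, as the thicker uncut membranes hint. Test this with tub-GAL80ts, rearing at 18°C and moving adults to 29°C for about a week before cutting. If the defect disappears despite good knockdown, it is probably developmental.
- The kinase may be needed for engulfment or digestion. In confocal sections, debris outside glia suggests failed uptake, while debris inside glial vesicles suggests failed degradation, which could also make the cells look swollen.
- Background or an off-target effect may contribute, since balancer siblings differ by a whole chromosome. Use the driver crossed to a matched control hairpin, plus a second, non-overlapping kinase hairpin. If none exists, try glial CRISPR or an RNAi-resistant rescue.

I'd spend the flies upstairs mainly on one later time point, because splitting 30 many ways will leave every comparison weak. Per genotype, cut about 25, scoring five at day one or two to check that axons fragment normally, and 20 at around day 14. If the knockdowns catch up, clearance is delayed, whereas persistent debris suggests a lasting defect. Note their age at injury, since clearance slows in older flies and that affects comparison with your first batch.

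Keep the other five completely uninjured and image them at day 14. These will show whether debris accumulates spontaneously, and whether the thickening occurs without any injury. Measure glial width at a fixed position along the vein with identical settings, as a brighter membrane marker easily looks thicker.

Score blind, and record debris area or a graded score, with one wing per fly. Set up the control and second hairpin crosses today, so their offspring are ready about when this batch finishes.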